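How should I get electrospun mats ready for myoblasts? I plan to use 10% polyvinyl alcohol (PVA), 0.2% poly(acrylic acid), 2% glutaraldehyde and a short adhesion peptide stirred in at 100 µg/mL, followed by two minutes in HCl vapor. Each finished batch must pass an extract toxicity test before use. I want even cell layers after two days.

Most people would worry about leftover glutaraldehyde, but your toxicity test covers that. I would look at "stirred in", because an unattached ingredient has to last through the cleanup. Processing in liquid breaks feeble associations well before sturdy ones. In mildly heated yeast, a protein visible in granules can be absent from the isolated granule pellet while standard markers remain, probably because it falls away when the cells are broken.

Your fibers would give the same false reassurance as those markers. Start with water or medium and the peptide seeps out of a perfect-looking mat. Attachment drops to the level of plain PVA, and you might blame the cells for clumping.

Make 1 M NaOH the first liquid that the cured mats touch. Nobody knows why it keeps the peptide in, but it saves a separate coupling reaction. Store them dry under vacuum, then immerse for 12 hours at room temperature, wearing gloves and eye protection. Include peptide-free mats as controls. Afterward, change the culture medium over them until its pH stays the same as fresh medium's.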